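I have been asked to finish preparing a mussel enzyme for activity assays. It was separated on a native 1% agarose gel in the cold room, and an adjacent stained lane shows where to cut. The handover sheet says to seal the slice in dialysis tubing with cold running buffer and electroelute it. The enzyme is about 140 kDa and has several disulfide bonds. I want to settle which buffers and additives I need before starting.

Protein in agarose makes me think about adding a reductant. That is important when a slice is heated in sodium iodide and passed over silica. The protein then tends to bind and resist elution, possibly because it crosslinks on oxidation, and about 1% DTT or β-mercaptoethanol has to go in before the heating.

Here the slice stays cold and intact, and an electric field moves the protein into buffer. There is no hot iodide and no silica, so that loss cannot occur. Adding so much thiol could also break disulfides that the enzyme needs.

I will follow the sheet. I will cut the unstained band, put it in tubing with a cutoff well below the enzyme's size, and add a little cold running buffer. After electroeluting in the cold, I will reverse the current briefly to release protein from the membrane, collect the liquid and dialyze it into assay buffer. Then I will measure protein and activity, and stain the spent slice to see whether any was left behind.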